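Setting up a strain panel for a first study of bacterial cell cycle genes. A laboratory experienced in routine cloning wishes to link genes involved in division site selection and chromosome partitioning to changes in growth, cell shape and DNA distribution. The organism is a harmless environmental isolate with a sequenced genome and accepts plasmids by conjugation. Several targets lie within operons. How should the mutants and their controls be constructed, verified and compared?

Make unmarked, in-frame deletions by two-step allelic exchange, and complement each with a single copy of the gene. This minimizes effects on downstream genes and tests whether the deleted gene explains the phenotype.

1. Design each deletion to retain about five to ten codons at each end, preserving overlapping genes, ribosome binding sites, internal promoters and parS sites. Clone 700 to 1,000 bp flanks into a sacB suicide vector.

2. Conjugate, select integrants, and counterselect on 5 to 10% sucrose. Keep two independent mutants and a sibling that reverted to wild type, which controls for the procedure. Freeze them immediately, because suppressors can accumulate quickly.

3. Verify with primers outside the flanks and inside the deleted region, then sequence the junction. Whole-genome sequencing catches secondary mutations, and RT-qPCR checks downstream expression.

4. Complement from a neutral chromosomal site using the native promoter. A low-copy inducible plasmid is quicker, but needs titrating because excess Min or Par protein also causes defects. For parA and parB, also build a construct to restore the native locus. In some species an added copy can fail to rescue even at apparently normal protein levels, probably because the balance of ParA and ParB matters.

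5. Compare wild type and mutant, each carrying empty vector, with the complemented mutant and wild type carrying the extra copy. Keep cultures exponential for about ten generations and sample at the same OD, around 0.2 to 0.3, on three separate days.

6. Measure doubling time and viable counts, since filamentation makes OD misleading. Use phase contrast, a membrane dye and DAPI at about 1 µg/mL to score length, width, septum position, minicells and anucleate cells. Analyze 500 to 1,000 cells per culture blind, treating cultures as the replicates.

If complementation fails, check expression first, then supply the downstream genes to test for polarity. For a par mutant, restore the locus and judge rescue after the second crossover, since the integrant may stay defective. Recovery maps the defect to that locus, though it does not exclude polarity. If every resolved colony is wild type when making a deletion, the gene may be essential, so delete it in the presence of an inducible copy and study depletion. CRISPRi is a faster alternative, but also silences downstream genes in the operon.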